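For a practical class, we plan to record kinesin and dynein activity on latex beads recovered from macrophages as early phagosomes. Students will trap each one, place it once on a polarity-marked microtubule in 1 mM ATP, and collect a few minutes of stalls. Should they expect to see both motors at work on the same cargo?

One placement means that all the readings share a start, which matters whenever that start locks in the outcome. On small beads with simple artificial membranes, it often does: they keep pulling one way despite carrying both motors, probably because they can't turn to present another patch.

For that to mislead, one motor has to stay silent throughout the recording. Your cargoes are early phagosomes, which already pull in both directions within a placement.

Expect motile ones commonly to show both plus-end and minus-end stalls. Have the students place each cargo once, allow about 45 seconds for activity, and score "both" when they see clear stalls in each direction.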